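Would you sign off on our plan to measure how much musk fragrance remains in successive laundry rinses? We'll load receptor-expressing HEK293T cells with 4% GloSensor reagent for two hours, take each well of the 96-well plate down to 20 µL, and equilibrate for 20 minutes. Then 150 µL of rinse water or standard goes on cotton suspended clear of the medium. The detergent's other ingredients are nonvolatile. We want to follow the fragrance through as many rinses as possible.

Most people would ask whether detergent will damage the cells, but yours is nonvolatile and stays on cotton that doesn't touch the medium.

The step I'd question is the one that clears material out of the analyte's way. That helps when the material is merely an obstacle. When it also feeds and shelters the sensor, you may deliver the analyte more quickly to something less able to report it.

In your plate, the medium is both the obstacle to the musk and the cells' supply of water and substrate. Taking most of it away depresses the response, though whether through drying, osmotic stress or substrate loss remains open. Standards treated alike would share the loss, but calibration can't recover a signal that has dropped into the noise. Your later rinses could read as fragrance-free while they still contain musk.

So please change that step before you run. Although the diffusion path is shorter at 20 µL, you should expect only about a third of the peak that 50 µL gives, and a hydrophobic odorant is no exception. Leave 50 µL in all wells, whether they are for rinses, standards or blanks. Confirm that the cotton still clears the liquid by putting forskolin on it in a few wells, which should stay silent. If you need more sensitivity afterward, try 10 µL steps above 50 as clearance allows, since the optimum may be higher, and then hold one volume for the whole rinse series.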